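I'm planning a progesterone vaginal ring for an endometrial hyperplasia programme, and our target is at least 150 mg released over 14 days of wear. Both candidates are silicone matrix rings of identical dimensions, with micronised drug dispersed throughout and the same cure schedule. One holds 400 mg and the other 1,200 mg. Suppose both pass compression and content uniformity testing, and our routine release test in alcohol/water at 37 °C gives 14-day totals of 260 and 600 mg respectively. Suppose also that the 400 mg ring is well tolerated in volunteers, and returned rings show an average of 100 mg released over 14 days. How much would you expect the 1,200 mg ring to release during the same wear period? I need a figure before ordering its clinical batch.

The 400 mg ring releases 260 mg in the laboratory and 100 mg in wear. Applying that ratio to the larger load gives about 230 mg. The usual square-root dependence on loading for a dispersed matrix gives about 170 mg. Both clear the target, but both rely on the ring controlling release, with the surroundings removing drug as fast as it arrives.

Alcohol/water is chosen to provide such a sink. Vaginal fluid is scant and dissolves progesterone poorly, and the worn ring delivers under 40% of its laboratory total. That suggests most of the resistance lies in the fluid and tissue. Both rings contain undissolved drug, so both present essentially the same saturated concentration at first. Extra crystals keep the depleted layer thinner, but cannot raise that driving concentration.

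Could the low figure mean something else? Exhaustion is implausible with 300 mg remaining. Good tolerability gives me no reason to suspect frequent removal, and the matching dimensions, cure and passed quality tests argue against a manufacturing explanation. Alcohol could increase transport within the silicone, exaggerating the gap, and that is my main uncertainty. Still, silicone swells little in aqueous alcohol, whereas progesterone solubility rises enormously.

I can estimate the benefit by treating the matrix and its surroundings as resistances in series. If matrix diffusion alone releases 260 mg in 14 days, square-root kinetics would deliver 100 mg in about two days. The other twelve days then reflect external resistance. Tripling the load cuts the matrix contribution to under a day while leaving the external rate unchanged, which gives only about a tenth more drug over the same wear period.

My forecast is about 110 mg in 14 days, plausibly 100 to 135 mg, so I would not order the 1,200 mg clinical batch to meet this target. The figure comes from a simple model and has not been measured in wear, but I am fairly confident that this ring would fall short of 150 mg.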